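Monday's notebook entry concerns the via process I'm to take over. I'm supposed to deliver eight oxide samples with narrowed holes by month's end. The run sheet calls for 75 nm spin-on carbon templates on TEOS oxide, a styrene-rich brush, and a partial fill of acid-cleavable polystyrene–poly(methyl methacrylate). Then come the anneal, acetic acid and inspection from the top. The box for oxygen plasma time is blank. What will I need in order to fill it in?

I need a thickness, and looking down won't provide one. This combination leaves a polymer plug tens of nanometers deep under pores that appear finished.

So I'll make a ninth sample for transmission electron microscopy sections. Plug thickness over the in-hole oxygen rate, plus overetch, gives my directional etch time. I must also check how much mask that leaves.

I suspect walls and floor favoring opposite blocks, but that's a hypothesis. If my floor proves to favor methacrylate, I'll try a polystyrene-wetting floor later and resection. These eight get the etch calculated from the sections.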